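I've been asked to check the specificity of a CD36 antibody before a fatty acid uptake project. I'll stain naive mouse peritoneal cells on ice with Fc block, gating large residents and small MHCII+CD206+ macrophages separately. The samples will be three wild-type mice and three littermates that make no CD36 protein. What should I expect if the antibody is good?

I'm viewing only the surface, and a protein that shuttles inward can look scarcer than it is. That probably explains why cold staining ranks these subsets backwards for uptake: the small cells are dimmer but take up more, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C.

It may well happen in my wild-type tubes. To spoil this test, though, it would have to imitate nonspecific binding or erase my positive control. The knockouts have no CD36 to redistribute, and wild-type residents stain well on ice.

I'll run the usual cold stain and compare genotypes within each gate. A good antibody should give bright wild-type residents, dimmer small cells, and background signal in both knockout subsets.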